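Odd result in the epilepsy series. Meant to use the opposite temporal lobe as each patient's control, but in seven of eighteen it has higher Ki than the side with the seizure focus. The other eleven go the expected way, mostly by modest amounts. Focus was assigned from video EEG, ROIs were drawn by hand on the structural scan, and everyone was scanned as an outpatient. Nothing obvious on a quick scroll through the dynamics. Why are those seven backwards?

My best bet is that the true asymmetry between seizures is smaller than your measurement error. Eleven against seven is quite compatible with coin tossing (p is about 0.5), so the seven may need no special explanation. I'd consider these in order.

1. Noise is deciding the sign. Ki here is near the detection limit, and motion too small to see can shift it. Compare left and right in similarly sized regions outside the temporal lobes. If those differences are as large, realign the dynamics and refit Patlak to each ROI's mean curve, keeping negative values.

2. The ROIs include different tissue. A little choroid plexus can dominate a medial temporal ROI, while atrophy adds CSF on the focus side. Overlay the masks on late postcontrast frames, exclude plexus and vessels, and erode by one voxel in plane. Do all eighteen, blind to side, and see whether the reversals disappear. Ki also rises with vessel surface area, so an ROI with more grey matter can read higher without being leakier. Compare grey matter fraction and plasma volume between sides, though plasma volume can shift either way in diseased tissue and need not track surface.

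3. The opposite lobe is also affected. Temporal epilepsy often involves both sides, and leakage can rise after seizures. Check for bilateral discharges, contralateral spread and discordant MRI or PET, then plot asymmetry against time since the last seizure.

4. There is a left and right bias. If the same anatomical side is usually higher regardless of focus, suspect B1 error in the T1 maps, and apply a B1 correction or refit with a fixed T1 as a test. If the seven share a conversion route, check for flipped images against the original DICOMs.

Start by plotting left against right Ki, coloured by focus side, with the comparison regions alongside. Points near the identity line suggest noise, a consistent offset suggests bias, and large isolated reversals tell you whose masks and notes to open.

If the reversals survive, keep them and report the paired difference with its confidence interval. Healthy controls scanned on the same protocol are your best fallback, because comparing sides cannot reveal a bilateral increase.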